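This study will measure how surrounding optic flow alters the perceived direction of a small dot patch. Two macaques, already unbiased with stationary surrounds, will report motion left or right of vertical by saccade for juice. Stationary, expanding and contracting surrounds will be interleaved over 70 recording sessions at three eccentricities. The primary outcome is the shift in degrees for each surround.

We will place each surround's reward boundary at its estimated perceptual shift. Rewarding true direction, even with random juice at vertical, would teach compensation and shrink our outcome.

After each trial, we will update a joint cumulative normal fit with midpoints P_c + D, where D is shared decision bias and the perceptual shift P_c is zero for stationary surrounds. Priors will come from previous sessions, initially from other animals. "Right" pays above the posterior mean of P_c alone, and "left" below.

Because supporting evidence is limited, we will verify recovery in simulated learners and test for decline across sessions.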